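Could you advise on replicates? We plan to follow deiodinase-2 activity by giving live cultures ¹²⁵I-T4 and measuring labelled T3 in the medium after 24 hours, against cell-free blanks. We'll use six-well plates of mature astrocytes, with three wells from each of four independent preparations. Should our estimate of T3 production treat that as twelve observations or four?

Before counting replicates, I asked whether your signal could go missing between the reaction and the sample, since repetition can't recover activity that an assay cannot see. In mice, for instance, a labelled nutrient can raise the coenzyme NAD+ through a bypass that leaves the product unlabelled, probably because the label is exchanged away.

Your equivalent would be T3 that never reaches the medium. That happens in precursor-rich cerebral organoids around day 20, possibly because they retain it, and their enzyme has to be assayed in sonicates. Mature astrocytes, however, export the T3 they make, so your sampling is sound.

You have four observations. Subtract the blanks, average the three wells within each preparation, and report the mean and confidence interval of those four values. Collect the medium just as you intended.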